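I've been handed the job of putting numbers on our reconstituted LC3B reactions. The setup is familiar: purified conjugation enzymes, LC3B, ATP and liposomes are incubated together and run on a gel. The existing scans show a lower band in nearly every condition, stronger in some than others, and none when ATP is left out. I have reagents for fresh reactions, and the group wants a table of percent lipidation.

What could be in that lower band? LC3B-II runs there, but ATG7 first AMPylates LC3B, and that soluble intermediate can run there too. A condition with no conjugation could therefore look active. The clean no-ATP lane doesn't help me, because both species need ATP. Nor can I subtract one background value, since productive reactions may use up the intermediate. I need fresh reactions in which I separate membrane-bound protein from soluble protein.

1. I'll preclear the protein stocks by centrifugation so that aggregates don't end up in my pellets.
2. I'll include controls without ATG3, without ATP and without liposomes. The first matters most, because it keeps membranes and AMPylation while blocking conjugation.
3. I'll spin at roughly 180,000 × g for 30 minutes. This must come before any sample buffer or detergent, which would dissolve the liposomes.
4. I'll take off all the supernatant straight away and make both fractions up to the same volume in sample buffer. Equal loads will then represent equal proportions of the reaction.
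5. I'll run the pairs side by side, stain with Coomassie and measure background-subtracted bands in the linear range.
6. I'll calculate **100 × fast pellet band / sum of every LC3B band in both lanes**. The fast supernatant band goes only in the denominator.

Before trusting the table, I want the fast pellet band to depend on ATP, ATG3 and liposomes. The no-liposome and no-ATG3 pellets will show nonspecific sticking. I'll also check sedimentation of each lipid mixture with a fluorescent tracer, then spin longer or float the liposomes if recovery is poor.

A soluble fast band that survives without ATG3 or liposomes but needs ATP and ATG7 points to AMPylation, although that identification is indirect. There is no established general size for this error, so I'll measure that band's share of total LC3B. If it's negligible in every condition, I can return to whole reactions.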